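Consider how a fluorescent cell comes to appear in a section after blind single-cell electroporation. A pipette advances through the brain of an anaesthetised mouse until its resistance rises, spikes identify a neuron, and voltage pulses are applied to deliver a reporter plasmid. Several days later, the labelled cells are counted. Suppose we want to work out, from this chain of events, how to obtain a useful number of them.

The usual reasoning picks saline or ACSF because the tip is extracellular, but that addresses only detection. Labelled cells equal neurons detected multiplied by the fraction transfected. In mice, these solutions supply the first factor and fail at the second, so more contacts do not help. Potassium gluconate internal solution supplies both. Therefore, dissolve the plasmid at 0.1–0.2 µg/µl in the complete mixture: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm.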